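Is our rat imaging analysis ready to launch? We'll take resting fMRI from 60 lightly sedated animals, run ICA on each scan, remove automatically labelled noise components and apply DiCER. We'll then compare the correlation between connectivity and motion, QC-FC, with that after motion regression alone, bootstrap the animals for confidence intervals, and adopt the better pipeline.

You would be judging a method by just one of the answers it can give. Precision calculated within that answer says nothing about the others. In NMR titrations, one proton can give a convincing order of binding strengths that another reverses, for reasons unknown.

ICA usually starts randomly, and your bootstrap reuses one decomposition per rat, so either pipeline might win by luck. In human scans, ICA-AROMA's randomness doesn't cancel even over about 120 people, and DiCER increases it enough to carry mean QC-FC across zero. For your rats this is a suspicion, which needs checking before you choose.

Repeat the whole chain from ICA onward with about ten different seeds, recalculating DiCER's regressors every time. Report the mean and range of the ten cohort scores. If motion regression lies within that range, report that the ranking varies by run.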